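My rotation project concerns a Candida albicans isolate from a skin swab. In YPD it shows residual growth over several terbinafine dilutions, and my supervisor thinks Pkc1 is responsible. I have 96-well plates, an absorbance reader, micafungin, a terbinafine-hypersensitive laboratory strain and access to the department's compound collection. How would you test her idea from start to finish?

The decision that matters most is the inhibitor, and for terbinafine you should take staurosporine. Cercosporamide looks better because it is more selective and works with fluconazole and fenpropimorph, which also target ergosterol synthesis. With terbinafine, however, it can show nothing despite a real requirement for Pkc1. It reportedly even shields hypersensitive mutants. The mechanism is unsettled and direct evidence is limited, so include the compatibility checks below.

1. Grow the isolate in YPD with staurosporine alone, using doubling concentrations from about 5 to 1,000 ng/mL. Pick the highest that retains about 90% of untreated growth. A few tens of ng/mL may suffice, so avoid copying the several hundred used with fluconazole.
2. Prepare two terbinafine gradients, adding that dose to one and matching solvent to the other. Span concentrations from less than half inhibition to strong inhibition. Give each gradient terbinafine-free wells and medium blanks.
3. Inoculate equally, incubate for 48 hours at 30°C, and record OD600.
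4. Calculate relative growth as (well − blank)/(matching terbinafine-free well − blank). The staurosporine series uses staurosporine alone as its reference.
5. Find each MIC80, the lowest concentration with relative growth of 0.2 or less. A decrease with staurosporine indicates sensitization.
6. Test the inhibitor with micafungin in parallel. Enhancement shows that the stock is active, although it cannot show compatibility with terbinafine.
7. Inspect inhibitory terbinafine concentrations for improved growth with the inhibitor, which signals antagonism. Also expose your hypersensitive strain to terbinafine with and without it. If that strain is rescued, a negative result says nothing about Pkc1 and you need another inhibitor.

A negative that passes these checks may be real. A positive supports your supervisor's idea, but staurosporine acts on many kinases, so confirm it genetically in this isolate. Revisit both dose and compatibility if you change medium.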